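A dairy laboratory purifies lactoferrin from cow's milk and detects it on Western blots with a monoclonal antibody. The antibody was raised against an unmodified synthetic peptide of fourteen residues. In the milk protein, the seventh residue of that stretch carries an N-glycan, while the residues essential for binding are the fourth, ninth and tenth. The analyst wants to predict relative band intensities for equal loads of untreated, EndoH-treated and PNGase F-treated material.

Within the linear range, integrated signal is S = k × m × t × r, where k is detector response, m is protein recovered, t is transfer efficiency and r is antibody recognition.

Expecting the best band after PNGase F assumes that r stays constant or rises. Consider, however, what occupies position seven. Untreated protein has glycosylated asparagine. EndoH leaves asparagine bearing one sugar, or the whole glycan if it is resistant. PNGase F leaves negatively charged aspartate.

Binding to the immunizing peptide establishes r only for bare asparagine. A new charge between essential residues could drive r, and therefore S, to zero at any load. Hence plan for a faint or absent PNGase F band, while the EndoH product may stay visible.

To isolate r, probe a duplicate blot for an epitope remote from glycans. With comparable transfer, m and t cancel:

Relative recognition = (digested/untreated test signal) ÷ (digested/untreated control signal).

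A value near zero indicates lost recognition. Confirm digestion and recovery by protein staining, alongside an enzyme-only lane. Evidence for the effect is limited, and the proposed mechanism needs checking with matched asparagine and aspartate peptides.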